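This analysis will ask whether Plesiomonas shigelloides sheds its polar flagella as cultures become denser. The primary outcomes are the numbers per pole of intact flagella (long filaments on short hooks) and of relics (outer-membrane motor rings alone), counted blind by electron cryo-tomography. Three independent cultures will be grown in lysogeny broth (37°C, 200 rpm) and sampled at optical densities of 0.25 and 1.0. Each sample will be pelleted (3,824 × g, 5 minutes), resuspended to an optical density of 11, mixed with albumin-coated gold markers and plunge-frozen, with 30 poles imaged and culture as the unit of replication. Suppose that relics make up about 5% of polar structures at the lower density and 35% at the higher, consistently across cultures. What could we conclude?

The obvious reading is that cells lose flagella as the culture becomes denser, leaving the outer-membrane rings behind. A rise from 5% to 35% in all three cultures would support this, with shedding appearing as more relics and fewer intact flagella per pole.

Could shaking, pelleting or resuspension have torn the flagella out instead? To explain the result, handling would have to remove the hook and rod cleanly, and do so far more often in the denser sample. Shear mainly snaps the long, exposed filament, leaving a hook and an anchored motor that would not be scored as a relic. Both samples also undergo the same modest spin and are resuspended to the same density, so the 5% value sets a rough ceiling on what preparation alone produces. The denser culture is shaken for roughly an extra hour, but both have already grown for generations at that speed.

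Handling is therefore an implausible source of a sevenfold difference. We would conclude that P. shigelloides sheds polar flagella as cultures become denser.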